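A hairpin adapter must be snipped open before the DNA joined to it amplifies well. The enzyme mix USER II does this poorly in a finished ligation, but efficiently after column purification. An unidentified leftover is probably responsible.

Bacteria carrying the fluorescent protein pHluorin2 signal membrane damage through two excitation peaks. Acidic, lactate-rich culture fluid can flatten both, for reasons unknown, whereas neutralised fluid preserves them. These cases share a pattern, in which a step fails until the material surrounding its target is dealt with.

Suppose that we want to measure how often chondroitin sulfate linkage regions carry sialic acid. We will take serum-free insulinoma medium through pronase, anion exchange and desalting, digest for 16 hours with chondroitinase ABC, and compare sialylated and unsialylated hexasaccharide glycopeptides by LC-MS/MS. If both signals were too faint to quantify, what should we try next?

Here too, a sensitive step receives a mixture, and loading more would add interference along with target.

| Case | Sensitive step | Accompanying material | Loss |
|---|---|---|---|
| Library | Hairpin opening | Ligation leftovers, probably | Amplifiable DNA |
| Screen | Fluorescence reading | Acidic supernatant | A valid ratio |
| Glycopeptides | Chain trimming | Co-purified nucleic acids | Hexasaccharide signal |

Nucleic acids from medium bind the anion exchanger and inhibit chondroitinase ABC. Even at 16 hours, most linkage regions may be octasaccharides, making an adequate sample look scarce. Adjusting pH or repeating the column would leave the inhibitor in place.

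First reanalyse the data, allowing up to four extra disaccharides (379.1115 Da each), sulfates (79.9568 Da each) and sialic acid (291.0954 Da). For the next preparation, follow desalting with benzonase for two hours at 37 °C and pH 8.0, with 2 mM MgCl2 and 1 mM CaCl2. Inactivate it by heating and remove the fragments by ultrafiltration before the chondroitinase goes in.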